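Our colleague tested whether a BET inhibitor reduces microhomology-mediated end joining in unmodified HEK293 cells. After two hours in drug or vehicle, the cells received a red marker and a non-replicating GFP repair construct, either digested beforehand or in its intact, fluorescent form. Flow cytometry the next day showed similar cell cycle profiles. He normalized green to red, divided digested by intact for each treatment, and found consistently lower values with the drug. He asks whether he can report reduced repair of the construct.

He can, and his analysis needs no change. A BET inhibitor paired with a GFP repair assay deserves a moment's thought, because a drug can make a chromosomally integrated reporter fluoresce without any nuclease. That extra signal can make real inhibition look weak or absent. These cells, however, are unmodified. They contain no integrated cassette to produce such a signal, and the break was made in a tube before transfection.

The ordinary comparison therefore applies. For each well, the normalized signal F is the green cell count times mean green intensity, divided by the corresponding red product. Repair is 100 × F(digested)/F(intact), and he should report the drug value relative to vehicle, with its variation across independent experiments. His intact construct already accounts for effects on expression, and the matching profiles argue against a cell cycle explanation.

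His proposed wording is also suitably limited. The finding concerns a plasmid, which lacks native chromatin and does not replicate, so it suggests a similar effect in chromosomes without establishing one.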